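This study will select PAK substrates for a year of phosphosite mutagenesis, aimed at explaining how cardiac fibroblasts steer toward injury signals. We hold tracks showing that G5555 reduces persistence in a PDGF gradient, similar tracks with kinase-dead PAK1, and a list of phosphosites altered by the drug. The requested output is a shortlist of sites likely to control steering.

**Rationale.** A shortlist presumes that steering needs PAK catalysis. However, drug-bound and kinase-dead PAK may both collect as scaffolds and disrupt steering through surplus PI3K activity. We could then spend a year mutating irrelevant sites.

**Local check.** Support for this model is mainly from fibroblasts and is inconsistent across groups, and some cancer lines show reduced phospho-AKT. We will first measure normalised phospho-AKT, cortactin rings and cell area at our tracking dose and timing.

**Primary comparison.** Cells will receive vehicle, G5555, 10 µM LY294002 or the combination an hour before imaging, with and without PDGF gradients. The endpoint is the gradient-induced gain in net displacement/path length over equal durations. We will compare G5555's effect with and without LY294002.

**Validity.** The gain must survive LY294002 alone, and the combination must suppress excess signalling while keeping PAK inhibited. Speed and alignment will be analysed separately.

**Decision.** Full rescue will halt the search for sites essential to persistence. A residual defect against LY294002 alone will justify shortlisting, without proving direct dependence, and we will favour sites that remain reduced under co-treatment.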